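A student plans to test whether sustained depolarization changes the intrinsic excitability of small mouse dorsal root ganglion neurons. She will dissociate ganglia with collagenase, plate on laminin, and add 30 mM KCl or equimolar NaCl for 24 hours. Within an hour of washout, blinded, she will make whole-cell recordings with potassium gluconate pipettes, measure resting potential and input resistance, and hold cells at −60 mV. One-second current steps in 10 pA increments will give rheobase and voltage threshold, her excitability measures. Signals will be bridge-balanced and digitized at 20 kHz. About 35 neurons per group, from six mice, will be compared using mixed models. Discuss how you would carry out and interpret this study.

Suppose we finish with healthy recordings and identical rheobase and threshold in both groups. Could the neurons still have changed their excitability substantially?

We can start with the treatment. Equimolar NaCl matches the added osmolarity and chloride, and washout removes the direct depolarization. Some adaptation could reverse before recording, but changes built over a day have a reasonable chance of lasting an hour. Holding at −60 mV gives a common starting voltage, while the separate resting potential measurement catches shifts that holding would hide. The gluconate junction potential affects both groups equally, and 20 kHz is adequate for threshold. None of these calls for a redesign.

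Now consider what we measure. Rheobase and voltage threshold both describe the first spike. Small sensory neurons also differ greatly in what follows it, with some firing once and others firing throughout a step. Sustained firing depends on sodium channel recovery, slow inactivation and potassium currents that build during a train, all of which prolonged depolarization could alter. A neuron could therefore drop from ten spikes to two under strong stimulation while its first spike appears at the same current. Every control would look fine, and we would wrongly report unchanged excitability. Input resistance would not reliably expose this, and sweeps ending at rheobase could not recover it later.

I would run the study with one addition: continue the one-second steps above rheobase, to roughly three or four times its value, and make repetitive firing a planned outcome. We would plot spike count against injected current and note the proportion of cells firing more than once, at a cost of roughly a few minutes per cell. I cannot predict which measure will move, but I am fairly confident that unchanged thresholds alone would support only unchanged spike initiation and would risk missing a real adaptation.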